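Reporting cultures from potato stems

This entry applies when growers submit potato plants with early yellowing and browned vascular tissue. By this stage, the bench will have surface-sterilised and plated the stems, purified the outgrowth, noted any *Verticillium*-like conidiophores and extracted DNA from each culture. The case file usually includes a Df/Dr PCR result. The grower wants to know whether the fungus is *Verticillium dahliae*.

1. Log a 490 bp band as presumptive. *Gibellulopsis nigrescens*, a lookalike also found on potato, can produce it, as can *V. isaacii* and some *V. longisporum*. How often is poorly established, so test known *G. nigrescens* DNA if available. Routine controls cannot reveal cross-reaction.
2. Sequence ITS with ITS1/ITS4 from every culture to be named. This step matters most, because a false positive can look perfect. Redo poor reads and repurify mixtures.
3. Align with authenticated sequences of the ten *Verticillium* species and *G. nigrescens*, trim to equal length and make a bootstrapped tree rooted on *Gibellulopsis*. Top database hits can carry misleading names.
4. Run A1f/A1r with a positive control. A 310 bp band reveals *V. longisporum*, whose A1/D3 lineage passes for *V. dahliae* by ITS.
5. Look for microsclerotia, which *G. nigrescens* never forms. Their absence is uninformative because cultures can lose them.
6. Report *V. dahliae* only for A1-negative cultures that group with its references, since sequence outranks the screening band. Settle unclear placements with actin or elongation factor 1-alpha.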